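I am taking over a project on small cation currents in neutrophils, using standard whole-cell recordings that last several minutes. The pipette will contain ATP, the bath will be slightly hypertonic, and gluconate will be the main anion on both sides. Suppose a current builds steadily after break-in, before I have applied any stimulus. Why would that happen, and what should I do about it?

Neutrophils recorded this way develop the "swelling-activated" anion current, which depends largely on LRRC8A. A bath 10 mOsm hypertonic doesn't prevent it, and gluconate goes through with roughly one-sixth the permeability of chloride. What switches it on is unsettled: dialysis itself may do it, or the cell may swell a little after break-in. My choices are the same either way, and I can't call a current cationic just because I removed chloride.

Where nothing has to enter from the pipette, I'll use amphotericin perforated patch. That keeps the anion current essentially absent, though I must watch for spontaneous oxidase current.

Where I need dialysis, I'll retain gluconate and keep internal ionic strength at 154 mM, because a third of that gives about four times the current. I'll also need NPPB, a demonstrated inhibitor in chloride whose use with gluconate has grown out of practice without formal comparison. Once I've confirmed that it spares my cation current, I'll have it in the bath at 100 µM from the start of each recording.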